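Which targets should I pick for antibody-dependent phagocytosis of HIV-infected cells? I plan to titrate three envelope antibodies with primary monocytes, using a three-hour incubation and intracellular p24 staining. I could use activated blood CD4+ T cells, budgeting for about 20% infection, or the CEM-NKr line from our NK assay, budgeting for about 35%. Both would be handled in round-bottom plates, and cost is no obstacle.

Best answer: Most people would fret over the lower infection rate, but 20% is comfortably within the 10–40% that suffices for primary targets.

The more important difference is that one option comes from an assay with a different physical requirement. To kill a cell, an effector only has to touch it. To ingest one, it has to stretch its membrane all the way around. When the target is too large for that, extra antigen may do nothing to help.

Here the monocyte does the wrapping. Primary T cells are smaller than it is, and CEM-NKr cells are larger. With the line, all three curves could sit at background, and you would report three inactive antibodies that might work perfectly well.

Take the primary cells. Infected CEM-NKr cells can give no measurable uptake under conditions where primary targets work. Size is the probable explanation, although it has not been isolated, and experience differs between labs, so check it in your hands.

Purify the CD4+ cells by negative selection, give them 48 hours of phytohemagglutinin, and use them three to four days after infection. Coat 30,000 per well with 0.05–1 µg/mL antibody for 30 minutes at 37°C, then add 90,000 dye-labeled monocytes. Gate p24 on the no-antibody wells, subtract the irrelevant-isotype value, and make sure positive monocytes have no surface CD3. If you still want the line, run it on the same pilot plate, and adopt it only if it also gives specific uptake.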